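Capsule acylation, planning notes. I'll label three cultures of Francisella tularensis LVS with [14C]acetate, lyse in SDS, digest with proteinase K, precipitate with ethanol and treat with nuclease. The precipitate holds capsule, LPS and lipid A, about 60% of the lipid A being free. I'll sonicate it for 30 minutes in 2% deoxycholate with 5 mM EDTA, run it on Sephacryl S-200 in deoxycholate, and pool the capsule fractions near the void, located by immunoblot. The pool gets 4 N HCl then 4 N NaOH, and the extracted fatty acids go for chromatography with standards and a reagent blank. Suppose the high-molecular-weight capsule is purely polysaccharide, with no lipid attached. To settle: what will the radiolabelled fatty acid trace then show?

The result depends on whether any acylated molecule can reach your void pool without being attached to capsule. Acetate will label the sugars too, so the pool itself may be radioactive, but hydrolysed sugars stay aqueous and any extracted acetate won't run with long-chain fatty acids.

Free lipid A is the obvious candidate, since it is abundant and would form void-sized aggregates in ordinary buffer. To travel with capsule here, though, it would have to survive as aggregates or stay bound throughout the column. Your 2% deoxycholate is well above its critical micelle concentration, EDTA removes bridging cations, sonication aids dispersal, and the running buffer keeps detergent present. Lipid A of under 2 kDa should end up in small mixed micelles, roughly 10–20 kDa at most, which elute well behind the void on S-200. A hydrophilic polysaccharide with no anchor also gives it little to cling to. Substantial carry-over would take overloading or a loss of detergent, and nothing in your plan suggests either.

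The other candidate is LPS with very long O-antigen chains, which runs ahead of free lipid A and could touch the trailing edge of the capsule peak. Those chains carry only a small share of the total lipid A, and most of the ladder should be included in the gel. I would expect a trace at most from a conservative pool, although radiolabel could detect it and your reagent blank would not account for it.

With a lipid-free capsule, you should therefore see an essentially flat trace, close to the blank, without substantial peaks for 3-hydroxy C18:0, 3-hydroxy C16:0 or the non-hydroxylated acids. Those counts will be in the later LPS and lipid A fractions, which make a convenient positive control. If faint peaks appear, check whether they rise towards the LPS fractions instead of following the capsule immunoblot signal.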